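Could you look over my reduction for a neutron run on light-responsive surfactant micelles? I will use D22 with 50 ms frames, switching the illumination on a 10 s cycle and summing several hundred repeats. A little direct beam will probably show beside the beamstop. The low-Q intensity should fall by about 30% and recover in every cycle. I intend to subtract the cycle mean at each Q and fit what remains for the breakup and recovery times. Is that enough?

Yes, that is enough for your micelles. The thing that can spoil such a reduction is an oscillation from the crossed-wire detector itself. On D22, during polarization cycles with your timing, it approaches one part in a thousand where beam leaks past the beamstop. It keeps step with the frames, so subtracting the mean leaves it in. People chasing changes of parts in ten thousand therefore also subtract an identically cycled blank.

Your intensity will change by about 30%, which is at least three hundred times that oscillation. It cannot appreciably shift your amplitudes or relaxation times, and a cycled blank would cost beam time without changing your answer.

Align the beamstop as usual, and mask the pixels that catch direct beam. Sum corresponding frames over complete cycles, apply your normal corrections, and take radial averages. For each frame k, calculate Z(Q,k) = I(Q,k) − ⟨I(Q)⟩, where the brackets mean the average over all 200 frames. Fit the falling and recovering portions of Z, and go ahead with the schedule you have.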